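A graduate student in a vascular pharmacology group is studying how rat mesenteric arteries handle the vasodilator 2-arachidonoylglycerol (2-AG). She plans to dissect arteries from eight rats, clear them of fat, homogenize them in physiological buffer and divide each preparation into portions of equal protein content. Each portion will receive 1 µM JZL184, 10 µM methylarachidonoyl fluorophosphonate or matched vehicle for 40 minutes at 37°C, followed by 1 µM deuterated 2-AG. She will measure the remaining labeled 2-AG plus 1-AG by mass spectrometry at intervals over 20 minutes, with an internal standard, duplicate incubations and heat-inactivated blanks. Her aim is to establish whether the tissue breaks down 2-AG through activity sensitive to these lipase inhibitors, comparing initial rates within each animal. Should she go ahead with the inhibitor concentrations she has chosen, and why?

An inhibitor concentration has to be judged against the claim it is meant to support. Here the claim is that arterial tissue breaks down 2-AG through activity sensitive to these compounds. That requires enough inhibitor to act, but it does not require each compound to hit only one enzyme.

Consider first whether the doses could be too low. JZL184 is less potent against rat monoacylglycerol lipase than against the mouse or human enzyme, which might seem worrying. However, it modifies the active serine covalently, so inhibition accumulates with time, and 1 µM for 40 minutes at 37°C should inactivate most of the enzyme. Because the inhibitor goes in first, the added substrate cannot readily compete it off. Clearing away the fat also removes the main sink for these lipophilic compounds, and homogenization removes the barrier of the vessel wall.

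Now ask whether they could be too high. At 10 µM, methylarachidonoyl fluorophosphonate inhibits many serine hydrolases, including fatty acid amide hydrolase, and JZL184 can affect some carboxylesterases. That would matter if she wanted to assign the activity to one enzyme. For her aim, the broad inhibitor is useful, because it should reveal hydrolysis that the narrower one leaves untouched. A larger effect of the broad inhibitor would be an informative result.

Finally, could 2-AG disappear without being broken down? It readily rearranges to 1-AG in buffer, but she sums the two isomers, so rearrangement will not count as loss. The deuterium label separates her substrate from the tissue's own 2-AG, the internal standard corrects for recovery, and the heated blanks reveal chemical decay and sticking to tubes. Any oxidation by other enzymes should appear as loss that resists the inhibitors, leaving the comparison with vehicle interpretable. Sampling over time lets her find the initial rate, and comparing portions from the same rat keeps differences between animals from obscuring the effect.

We can be quite confident that these concentrations suit the question she is asking. She should go ahead as planned.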